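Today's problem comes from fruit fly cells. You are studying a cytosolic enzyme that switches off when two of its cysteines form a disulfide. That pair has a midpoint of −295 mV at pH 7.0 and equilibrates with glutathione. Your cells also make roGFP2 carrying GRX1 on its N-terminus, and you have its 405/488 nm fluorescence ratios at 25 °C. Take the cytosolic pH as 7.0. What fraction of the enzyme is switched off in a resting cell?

You are about to compare two potentials, so any error in the sensor's midpoint goes straight into your answer. Many of you will reach for −280 mV, the roGFP2 value, and tell me that catalysts don't shift equilibria. That is true of catalysis. But we have also attached a whole domain to the sensor, and that can change the stability of its disulfide. For this fusion, use about −290 mV. Barrel strain might explain the shift, but that is unproven, and the measurements are few.

So how would you check? Begin with a sensor whose midpoint is within about 30 mV of your target, as ours is. Put free and fused proteins into parallel series of reduced and oxidized DTT, taking its standard potential as −323 mV. Keep the buffer degassed and at pH 7.0, and wait two to three hours.

Now subtract background and turn each ratio, R, into a degree of oxidation: OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Peroxide gives you Rox, DTT gives you Rred, and k is the oxidized 488 nm intensity over the reduced one. Measure those in the tube, and measure them again in cells.

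Fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] to find the midpoint, E°′. Don't explain away a reproducible gap between the curves! Then use that equation for your cells, subtracting 59.16 × (pH − 7), which today is zero. If oxidation approaches 10% or 90%, bring in an overlapping sensor with its own midpoint.

Imagine that OxD is 0.40. With −290 mV, the cytosol is at about −295 mV. The enzyme's oxidized fraction is 1/[1 + exp((−295 − E)/12.85)], so half is off. With −280 mV, you would get −285 mV and claim that nearly 70% is off. That is why you always state the midpoint and pH you used.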